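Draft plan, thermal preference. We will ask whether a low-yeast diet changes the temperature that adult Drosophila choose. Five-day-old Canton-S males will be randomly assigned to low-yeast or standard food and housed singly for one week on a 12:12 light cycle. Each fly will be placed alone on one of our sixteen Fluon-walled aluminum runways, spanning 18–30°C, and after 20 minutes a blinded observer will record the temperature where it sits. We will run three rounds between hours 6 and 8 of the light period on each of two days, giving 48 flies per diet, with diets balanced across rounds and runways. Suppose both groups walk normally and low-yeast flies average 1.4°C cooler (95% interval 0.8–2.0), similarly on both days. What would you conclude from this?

You have a 1.4°C difference on a 12°C gradient, with an interval well clear of zero, so the question is whether something other than temperature choice could have put the flies there.

Movement is the first candidate. Flies slow down in the cold, and a weakened group could accumulate at the cool end without preferring it. But both groups walk normally, 18°C is far too warm to immobilize them, and twenty minutes should allow plenty of exploration. The Fluon also helps keep them on the aluminum, so the recorded temperature should be close to what they experience.

Next I would consider whether the flies really count as independent observations. Shared vials or group testing could make the interval misleadingly narrow, but yours were randomized, housed and tested individually. Taking one position per fly is noisy, though that noise is already reflected in the interval.

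Preference can shift through the day, and runways can differ in lighting or calibration. Your narrow testing window and balanced assignments leave little room for either to masquerade as diet. Blinding deals with biased scoring, and agreement between days argues against one odd session.

Relative humidity can vary along a thermal gradient, so a difference in thirst could contribute in principle. However, both groups had food available and nothing you describe suggests dehydration, so I wouldn't let that displace the straightforward reading. Likewise, changes in body size or energy reserves would be possible routes by which the diet acts, and would not undermine the comparison.

I would conclude that a week of low-yeast food causes these Canton-S males to choose cooler temperatures at this time of day, by about 1.4°C and plausibly by 0.8 to 2.0°C. I am confident in the direction, less so in the exact size, and would report it without further controls. Whether protein shortage or energy conservation explains it remains a separate question.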